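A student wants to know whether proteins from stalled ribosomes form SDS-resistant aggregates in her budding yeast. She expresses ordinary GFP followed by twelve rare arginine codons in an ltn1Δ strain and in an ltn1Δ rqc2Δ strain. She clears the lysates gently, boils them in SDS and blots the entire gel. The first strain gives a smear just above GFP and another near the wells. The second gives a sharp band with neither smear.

**1. When would this reporter need redesigning?**

It would need redesigning if Ltn1 were active. Removing lysines then permits alanine-threonine (CAT) tailing, but lysine-free GFP accumulates poorly and can give no visible aggregates. A lysine-free Protein A ZZ domain, stalled on ribozyme-cleaved mRNA, suits that case.

**2. Does that apply here?**

It does not. Both strains lack Ltn1, so stalled chains escape its ubiquitylation with their lysines intact. She should keep her reporter.

**3. What does the blot show?**

The lower smear indicates tailed chains, and the upper indicates aggregates. Both depend on Rqc2.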